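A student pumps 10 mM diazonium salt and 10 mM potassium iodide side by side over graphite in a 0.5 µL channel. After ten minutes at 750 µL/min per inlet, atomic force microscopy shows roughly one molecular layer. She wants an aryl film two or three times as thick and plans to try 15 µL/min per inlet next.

**Will her plan work?**

She may get another monolayer. Thickness peaks at intermediate flow, apparently because slow flow lets byproduct iodine accumulate and destroy the aryl radicals.

**Which flow should she choose?**

Residence time is channel volume divided by total flow, and 0.2 seconds, here 75 µL/min per inlet, is a reasonable start. The optimum is uncertain, so she should compare 35, 75 and 150 at equal duration.

**How can she thicken the film further?**

She should hold the best flow and run for an hour or two, supplying more radicals without raising the iodine concentration.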